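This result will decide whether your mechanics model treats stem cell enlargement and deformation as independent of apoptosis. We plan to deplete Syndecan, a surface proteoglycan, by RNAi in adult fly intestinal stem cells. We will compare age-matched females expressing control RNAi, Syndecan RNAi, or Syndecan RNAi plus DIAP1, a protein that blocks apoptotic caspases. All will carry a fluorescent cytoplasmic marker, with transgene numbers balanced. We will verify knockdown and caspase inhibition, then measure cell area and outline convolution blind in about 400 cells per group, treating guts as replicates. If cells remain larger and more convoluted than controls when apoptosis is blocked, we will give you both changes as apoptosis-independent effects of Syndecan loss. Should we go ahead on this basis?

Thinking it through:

The conclusion rests on comparing cells carrying Syndecan RNAi plus DIAP1 with cells carrying control RNAi. Those groups are separated by two manipulations, so could DIAP1 enlarge or deform stem cells by itself? Fly caspases have jobs beyond killing, including regulating intestinal progenitor behaviour, and DIAP1 also influences actin organization and motility. Blocking death may also preserve older or differentiating cells, which are larger and can retain a cytoplasmic marker. Either route could shift area or outline with Syndecan intact.

Would the group with Syndecan RNAi alone expose that? Suppose Syndecan loss enlarges cells through apoptotic signalling, and DIAP1 removes that enlargement while adding some of its own. Both knockdown groups would then exceed controls, exactly as they would if the effect were independent of apoptosis. Verifying caspase inhibition cannot separate these explanations. The ambiguity could also affect just one measurement, leaving my model with one correct assumption and one wrong one.

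Could the extra transgene weaken the RNAi by competing for its driver? Transgene numbers are balanced and knockdown will be verified, so I can dismiss that. What about variation among animals or in tracing outlines? Sex and age are matched, scoring is blind, and using guts as replicates prevents 400 cells from masquerading as 400 independent observations. That part is sound, although no amount of precision would reveal which manipulation caused a difference.

I would go ahead only after adding a fourth group expressing control RNAi plus DIAP1, with the same marker and transgene number. I cannot say that DIAP1 will alter these cells, but the risk is credible, and I am sure the three existing groups cannot exclude it. Area and convolution should each be judged by comparing Syndecan RNAi plus DIAP1 against that new group. I would enter a change in the model as independent of apoptosis only if it persists in that comparison, accepting that size and shape may give different answers.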